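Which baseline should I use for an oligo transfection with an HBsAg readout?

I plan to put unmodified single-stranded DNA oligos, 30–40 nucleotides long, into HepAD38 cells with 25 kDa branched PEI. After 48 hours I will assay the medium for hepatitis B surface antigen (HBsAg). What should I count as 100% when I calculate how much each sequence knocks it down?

Best answer: Most people reach for PEI-only wells, but those would make an inactive sequence look effective. In HepAD38 cells, branched PEI complexed with non-targeting DNA of your length roughly halves the HBsAg measured in the medium. PEI alone, DNA alone and PEI with a plasmid leave it unchanged, so none of them warns you.

Deliver the oligos with X-tremeGENE 9 or One-step DNA Transfecter, which avoid this drop, and calculate knockdown against a non-targeting oligo in the same carrier.

If you are tied to PEI, try a non-targeting complex first as your 100%, matched in length, strandedness, chemistry, dose and ratio to carrier. Check it against PEI alone at 48 hours to see how much antigen you lose without targeting.

Follow-up: Why would an irrelevant oligo lower HBsAg?

Reply: The effect needs both PEI and short DNA. The complexes might disturb particle assembly or release, or they might mask the antigen in the immunoassay, but neither explanation is established. Your choice is the same either way, so change the carrier and keep the non-targeting control.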